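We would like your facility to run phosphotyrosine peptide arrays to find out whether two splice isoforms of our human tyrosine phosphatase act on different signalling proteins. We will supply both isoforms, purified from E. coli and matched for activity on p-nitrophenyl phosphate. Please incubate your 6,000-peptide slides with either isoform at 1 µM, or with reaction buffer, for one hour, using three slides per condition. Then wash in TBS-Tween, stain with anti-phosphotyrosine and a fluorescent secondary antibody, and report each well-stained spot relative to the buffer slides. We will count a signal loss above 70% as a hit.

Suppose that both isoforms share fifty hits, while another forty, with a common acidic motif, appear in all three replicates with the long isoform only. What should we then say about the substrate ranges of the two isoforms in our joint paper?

An hour with 1 µM phosphatase is a very heavy exposure. With enzyme in excess over the spotted peptide, a 70% loss requires a catalytic efficiency of only about 300 per molar per second, while good tyrosine phosphatase substrates can be a thousand times better or more. Surface attachment will slow things, but I would still expect good substrates to be exhausted early. The fifty shared hits could therefore conceal large differences in preference.

The forty others could mean that the long isoform favours acidic sequences, but they could also be the next best substrates of both enzymes. A spot that loses 80% with one isoform would lose only about 40% with another working three times more slowly, while their best substrates would be stripped by both. Matching on p-nitrophenyl phosphate does not exclude that gap, because so small a molecule barely tests the surface that binds peptides. Nor does the motif settle it, since many tyrosine phosphatases like acidic neighbours. I would be more persuaded if the short isoform left those spots untouched.

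I also wonder whether the phosphate has really gone. There is ample protein at 1 µM to coat every spot, and if the long isoform's extra segment binds acidic peptides, it could hide them from the antibody. Weakly bound protein should leave within seconds or minutes of washing, but tight or aggregated protein could survive TBS-Tween. I think this less likely than catalysis, though it would produce the same reproducible motif.

Random spot failure is implausible across three slides and forty related sequences, and poor antibody recognition is covered by using only spots that stain well after buffer. A contaminating bacterial phosphatase should act much more broadly than on ninety of 6,000 peptides.

I would write that both isoforms reduced phosphotyrosine staining on fifty peptides, and that the long isoform took forty more acidic peptides past the threshold under these conditions. I am confident that this alone would not establish different substrate ranges, let alone different protein targets in cells. Before claiming a difference in preference, I would measure initial rates of phosphate release in solution for a few shared and acidic peptides. If the long isoform's advantage is clearly greater on the acidic ones, that answers both doubts.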